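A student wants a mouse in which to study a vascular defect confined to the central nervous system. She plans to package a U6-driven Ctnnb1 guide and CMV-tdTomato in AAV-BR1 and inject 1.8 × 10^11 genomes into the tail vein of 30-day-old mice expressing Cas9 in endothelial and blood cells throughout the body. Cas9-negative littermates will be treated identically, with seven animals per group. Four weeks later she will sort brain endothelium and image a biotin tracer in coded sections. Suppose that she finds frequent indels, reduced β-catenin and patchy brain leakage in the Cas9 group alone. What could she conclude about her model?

Let's begin with what the stain sees, which is biotin wherever the tracer reached before fixation. Endogenous biotin, perfusion damage or viral inflammation could also give parenchymal signal, but we would see those in the littermates too. If β-catenin were dispensable, we would expect indels and reduced protein with tracer still confined to vessels. Patchy leakage in the Cas9 group alone instead fits mosaic loss of a barrier gene.

Now we ask where else editing could happen. Cas9 is present in endothelium and blood cells everywhere, and U6 is not tissue-specific, so selectivity rests on the capsid. To spoil the model, enough peripheral cells would have to lose both alleles to disturb another organ. AAV-BR1 strongly favours central nervous system endothelium, and this is an ordinary dose, so we expect only sparse peripheral editing. Stray entry into hepatocytes or neurons matters little because they lack Cas9.

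Could we be overlooking a peripheral defect? Brain sections cannot show one, and biotin would be a poor test elsewhere, since most peripheral vessels normally let it through. The useful measurements are tdTomato and indels in endothelium from lung, liver, heart and kidney, collected from the same animals.

She can conclude that she has a working model of mosaic endothelial β-catenin loss with blood-brain barrier leakage induced after weaning. It is very likely to be largely confined to the central nervous system, potentially including retina and spinal cord, and those peripheral samples would let her report that confinement as measured.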